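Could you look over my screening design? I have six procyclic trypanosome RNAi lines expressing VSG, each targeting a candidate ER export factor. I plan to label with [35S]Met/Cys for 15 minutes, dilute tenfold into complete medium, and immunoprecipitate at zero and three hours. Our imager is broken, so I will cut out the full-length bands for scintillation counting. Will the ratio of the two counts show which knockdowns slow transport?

It will only if labeling ends at time zero. Some lines like yours keep incorporating label for up to half an hour after dilution. Your denominator would then be too small, transport would look slow, and two time points could never reveal the error.

Plan on having cycloheximide in the chase unless a pilot shows you can do without it. Sample induced and uninduced cultures at 0, 5, 10, 20 and 30 minutes, with and without drug. Try 10–100 µg/mL final to find the lowest dose that works. Count full-length VSG from cells and the released fragment from medium, and add them together.

If that sum stays level without drug, dilution is enough. If it climbs, start every chase, controls included, with nine volumes of warm medium already containing cycloheximide, and chill the zero sample immediately.

Confirm hits with three biological replicates of a four-hour time course, fitting F(t) = exp(−kt) to obtain the half-time, ln(2)/k. Compare late decay with and without drug too, since arresting translation might affect trafficking.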